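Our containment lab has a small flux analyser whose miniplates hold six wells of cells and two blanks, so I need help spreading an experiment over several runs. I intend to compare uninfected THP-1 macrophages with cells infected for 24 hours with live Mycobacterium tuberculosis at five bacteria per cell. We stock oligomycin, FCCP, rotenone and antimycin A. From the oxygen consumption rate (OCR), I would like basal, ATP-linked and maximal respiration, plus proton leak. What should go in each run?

In macrophages infected this way, the OCR left after rotenone/antimycin A depends on whether FCCP came first. With prior FCCP, it climbs above the starting baseline, perhaps through the activity of a host oxidase or the intracellular bacteria. Treating it as background makes basal respiration and proton leak negative. A background measured without FCCP restores positive values, so it deserves half of your six wells.

1. Use each miniplate for one condition, with three standard wells and three matched FCCP-free wells. Do this for uninfected cells as well. Heavy infection raises non-mitochondrial OCR on its own, so neither condition can borrow the other's background.

2. Stagger the infections so that each is assayed at 24 hours. Repeat with independent cultures, alternating which condition runs first.

3. Record baseline OCR, inject oligomycin to a final 1.5 µM in all six wells, and measure again.

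4. Inject FCCP to 1 µM in the standard wells and vehicle in the other three. Record the peak.

5. Inject rotenone and antimycin A to 0.5 µM each in all six. Call the mean final OCR of the FCCP-free wells B.

6. Using those wells, calculate basal respiration as baseline OCR minus B, and proton leak as post-oligomycin OCR minus B.

7. Calculate ATP-linked respiration as baseline OCR minus post-oligomycin OCR. Background cancels out of this difference.

8. Take the peak OCR from the standard wells for maximal respiration. The background during that peak may differ from either final reading. Subtract B for one estimate and the standard wells' own final OCR for another, then see whether the comparison between infected and uninfected cells changes.

Use the three-and-three layout from the first run. Report basal respiration and leak using B, and claim a change in maximal respiration only if both estimates support it.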